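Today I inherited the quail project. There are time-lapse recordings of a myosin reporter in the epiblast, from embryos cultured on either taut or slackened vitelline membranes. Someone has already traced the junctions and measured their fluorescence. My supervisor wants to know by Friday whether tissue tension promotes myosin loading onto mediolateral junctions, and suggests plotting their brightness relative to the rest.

What would that plot respond to? Extra loading would raise it, but so would a pull that turned existing bright junctions mediolaterally. These cultures probably deform differently, so I need a number that stays put when a cell turns.

I'll stage-match the recordings and fit I(θ) = m + a·cos2θ + b·sin2θ around every cell at every time point, taking θ from the head-to-tail axis. My number is A = √(a² + b²). I must calculate it before averaging, or strongly polarised cells facing different ways will look weak. Then I'll compare A and dA/dt, counting each embryo once. Dim signal worries me because noise pushes A upwards, so I'll shuffle intensities within cells to get a baseline for each group.

Direction gets its own plot of |δ|, where δ = ½·atan2(−b, −a). If A·cos2δ separates the groups and A doesn't, alignment is the likely explanation.

The literature is divided, and quail might really recruit under tension. I'll check how large an amplitude difference my confidence intervals still allow.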